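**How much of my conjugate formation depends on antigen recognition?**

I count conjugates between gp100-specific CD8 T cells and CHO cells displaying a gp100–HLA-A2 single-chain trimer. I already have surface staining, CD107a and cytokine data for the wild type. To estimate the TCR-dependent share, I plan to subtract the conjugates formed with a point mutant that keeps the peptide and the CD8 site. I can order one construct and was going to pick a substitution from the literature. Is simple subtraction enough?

**Best answer:** A quick subtraction using the published hotspot K66A could err in either direction. Leftover recognition would shrink your estimate, while reduced surface expression, which can occur despite the linked peptide, could inflate it. Order V152E instead, using mature heavy-chain numbering. It is more likely to be silent, although it has been checked with few TCRs. Match mutant and wild-type clones at high HLA-A2 levels, and confirm that three hours of coculture leaves CD107a, IFN-γ and TNF at untransfected background. Only then subtract the mutant's conjugate frequency from the wild type's.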